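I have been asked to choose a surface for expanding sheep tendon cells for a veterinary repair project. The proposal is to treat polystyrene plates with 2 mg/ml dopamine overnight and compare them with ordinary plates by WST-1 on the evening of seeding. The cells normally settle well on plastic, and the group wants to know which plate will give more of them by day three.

An evening reading would tell me little about day three. I know that human mesenchymal stem cells stick more firmly to heavy polydopamine yet divide more slowly, so an early lead in viability signal becomes a shortfall at 24–72 hours. Fibroblasts show the decrease too. Sheep tendon cells lie outside that established range, and results differ among labs anyway, so I take this as a reason to check.

I'll seed uncoated, heavy and light surfaces together at 2,000 cells per well in 96-well plates. At 6, 24 and 72 hours I'll measure WST-1, subtract cell-free blanks, and estimate cell number from DNA, expressing both relative to that hour's uncoated wells.

Two low final values will send me to EdU and a dead-cell stain. Low signal with normal numbers will make me look at interference or metabolism. If neither drops, my cells have no deficit.

My working choice is a light coat, around 0.1 mg/ml for 30 minutes, and I'll judge it against ordinary plastic by the day-three cell number.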